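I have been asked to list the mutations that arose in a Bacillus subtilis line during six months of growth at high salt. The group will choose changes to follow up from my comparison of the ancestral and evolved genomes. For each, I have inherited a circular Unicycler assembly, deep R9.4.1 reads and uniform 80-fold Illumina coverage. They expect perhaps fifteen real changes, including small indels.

Fifteen mutations could be swamped by the dozens of errors that short-read polishing alone tends to leave, probably because repeats confuse short-read mapping. Before comparing anything, I'll give both genomes one medaka pass with the matching basecaller model, then four NextPolish rounds. I expect thousands of errors in between, largely homopolymer indels that Illumina reads can fix, and only a handful afterwards. Only those final sequences go into the comparison. I can't assume the same gain in Bacillus, so I'll also polish without medaka and check disputed sites against both read sets.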